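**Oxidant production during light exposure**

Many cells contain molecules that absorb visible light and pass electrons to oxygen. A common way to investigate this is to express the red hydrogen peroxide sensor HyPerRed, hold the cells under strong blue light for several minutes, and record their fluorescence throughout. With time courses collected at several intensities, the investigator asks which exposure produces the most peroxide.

Most people would first normalize to baseline and look for the highest curve. However, blue light also bleaches HyPerRed, and this loss can overwhelm peroxide-driven brightening. Traces may hold steady for around two minutes, depending on the setup, and then sink fastest under the strongest light while peroxide is still increasing.

Instead, record the peroxide-insensitive C199S variant identically at every intensity. Express both probes as fractions of their pre-light fluorescence, f, and calculate R = f_sensor/mean(f_C199S) at each matching time and intensity. Peroxide makes the sensor decline less than the control, lifting R above 1. Compare exposures by R.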